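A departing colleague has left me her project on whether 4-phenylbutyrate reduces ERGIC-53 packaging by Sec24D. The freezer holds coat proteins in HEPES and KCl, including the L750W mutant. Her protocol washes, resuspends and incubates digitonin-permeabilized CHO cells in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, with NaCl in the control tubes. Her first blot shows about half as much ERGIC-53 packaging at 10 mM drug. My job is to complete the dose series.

Before repeating anything, I want to know whether something else in the tube could occupy the B site. The usual candidate is acetate, which standard budding buffers supply at over 100 mM. It can bind the arginines that hold the carboxylates of cargo and drug, so it could make a weak inhibitor look weaker still.

That does not apply here. Her reaction buffer, wash, protein stocks and salt control are all chloride. There is nothing to exchange and no reason to suspect that acetate has hidden part of the response. I will follow her protocol as written.

First, I will prepare the cells and set up 100 µL reactions, each with 25 µg of cell protein. They get 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31, plus 0.2 mM GTP, 1 mM ATP and the ATP-regenerating system.

Next, I will add drug at doses on either side of 10 mM, topping up with NaCl to keep sodium constant. One extra tube gets L750W in place of wild type to mark complete blockade, and another gets no coat. All of them incubate for just 10 minutes at 37°C, which limits material from post-ER membranes.

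Then I will collect the vesicles and blot them. Ribophorin I and the coat-free tube will tell me whether the ER stayed intact. Calnexin, BiP, GRP94 and ERp57 would mislead me, because blocking the site lets more of them into vesicles.

Finally, I will divide the treated/control ratio for ERGIC-53 by the average ratio for syntaxin 5, membrin, Erv46 and Rer1, provided those four track one another. That accounts for any fall in vesicle yield. Her drop of about half is what I would expect in this system, and I can read the finished curve in the ordinary way.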